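Pure water in an unwashed glass vial can give an "arginine" peak on an anion-exchange column. I read today that something, probably released by the glass, emerges at nearly the same moment as the amino acid and is counted with it, so dilute samples read especially high.

I also read about selecting self-cleaving DNA. Leftover salt lets intact strands fold, probably into quadruplexes, and run alongside the shorter cut product, so sequences that never cleave get selected. Both methods mistake arriving together for being identical.

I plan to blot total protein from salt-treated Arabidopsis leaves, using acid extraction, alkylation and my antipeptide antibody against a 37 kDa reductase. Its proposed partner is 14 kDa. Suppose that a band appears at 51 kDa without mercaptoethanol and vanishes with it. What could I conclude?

Very little yet. My complex would be the arginine or cut DNA, with the Rubisco large subunit as the uninvited companion, so I could invent an interaction. As with the DNA, sample preparation can change the false signal: omitting reductant can increase nonspecific detection of Rubisco. The evidence is slight, and nobody knows why, so I can't borrow the folding explanation. Nor can I just remove the trouble as I would salt, since I need unreduced samples.

Rubisco must be my first suspect. I'll compare the band's shape and position with a total protein stain, look for loss of monomer, and run the reductase knockout unreduced. Meanwhile I'll record it as possible nonspecific Rubisco signal, leaving the reductase's disulfides an open question.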